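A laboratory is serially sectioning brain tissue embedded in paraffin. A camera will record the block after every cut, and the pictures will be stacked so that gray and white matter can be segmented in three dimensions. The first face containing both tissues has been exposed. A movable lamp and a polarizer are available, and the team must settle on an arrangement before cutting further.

**Why do the obvious arrangements disappoint?** Face-on views include buried tissue. Placing lamp and camera opposite each other at Brewster's angle, about 57° from normal, isolates the surface, but knife marks overwhelm the anatomy.

**What should the team do?** They should start at that angle, passing s-polarized light, then raise only the lamp a few degrees and re-aim it. The right offset gives the best contrast before buried tissue appears.

**Can an earlier intensity threshold be reused?** It needs rechecking against anatomy, because moving the lamp can reverse which tissue looks brighter.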